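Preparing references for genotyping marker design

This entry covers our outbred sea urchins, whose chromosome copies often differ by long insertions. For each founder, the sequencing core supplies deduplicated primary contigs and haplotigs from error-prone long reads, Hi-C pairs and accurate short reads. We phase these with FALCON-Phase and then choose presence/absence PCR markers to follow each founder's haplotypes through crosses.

1. Measure k-mer completeness against the short reads with Merqury, so that later losses are visible.
2. In the placement script, set each placed haplotig's coordinates to zero and its total length, keeping the aligned location on the primary. The default drops unaligned ends, potentially tens of megabases rich in candidate markers.
3. Mince, phase and remeasure both phases together. Completeness should barely fall if the ends survived.
4. Select markers from unzip-style haplotigs aligned to the phased primary, because pseudohaplotypes disguise hemizygous regions as shared sequence.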